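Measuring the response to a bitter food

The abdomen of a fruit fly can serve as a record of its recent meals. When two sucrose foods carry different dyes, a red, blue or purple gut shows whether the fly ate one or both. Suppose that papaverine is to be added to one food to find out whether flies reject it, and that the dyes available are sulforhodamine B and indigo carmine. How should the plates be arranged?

Use sulforhodamine B (red, 0.5 mg/mL) for the papaverine food and indigo carmine (blue, 0.25 mg/mL) for the plain sucrose throughout, omitting the customary dye swap. Indigo carmine appears to become harder to see over time when the food contains papaverine. Swapped plates could therefore conceal papaverine meals and exaggerate rejection, an error that averaging would reduce but not cancel. Because a fixed pairing mixes dye preference with food preference, complete the experiment with plates of red sucrose against blue sucrose, and estimate dye preference from those.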